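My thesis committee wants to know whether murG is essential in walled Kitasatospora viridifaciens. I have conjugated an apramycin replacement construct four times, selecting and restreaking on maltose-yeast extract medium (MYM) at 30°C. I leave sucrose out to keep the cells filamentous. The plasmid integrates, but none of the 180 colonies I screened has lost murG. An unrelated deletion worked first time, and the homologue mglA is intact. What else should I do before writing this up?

What stands out is that every chance to lose murG came on sucrose-free MYM. That medium can fail to yield this deletion even though the finished mutant, supported by MglA, grows and sporulates normally on it. Your control shows that the genetics works, but it cannot show that murG is essential. Use high-sucrose L-phase medium (LPMA) for recovery and save MYM for the growth test.

1. Make LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Autoclave, then add 25 mM magnesium chloride and 5% horse serum.
2. Plate the conjugation on it at 30°C. About 20 hours later, overlay with apramycin at 50 µg/mL, plus nalidixic acid against the donor. If mating suffers, mate on standard agar and move the cells to LPMA for selection.
3. Set up MYM selections and your unrelated deletion alongside. Look after a week and keep the plates for two.
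4. Do every restreak on LPMA while seeking apramycin-resistant, backbone-sensitive colonies. Going back to MYM before the second crossover would recreate your present problem.
5. Exclude residual murG by sensitive PCR, since these cells hold multiple chromosomes.
6. Transfer confirmed mutants to MYM promptly, because extended osmotic stress can select wall-free variants. Inspect for hyphae and compare independent mutants with the parent at about seven days.
7. Try low doses of penicillin and ampicillin, with tetracycline as a control. Expect greater sensitivity to the two wall-targeting drugs despite a normal appearance.

If verified mutants form hyphae on MYM, report murG as dispensable there when mglA is present. The support for this route is qualitative, and the timings are starting points, so record your own recovery rates. Induction of mglA by sucrose is an untested explanation, and osmotic protection, other ingredients and suppressors remain possible.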